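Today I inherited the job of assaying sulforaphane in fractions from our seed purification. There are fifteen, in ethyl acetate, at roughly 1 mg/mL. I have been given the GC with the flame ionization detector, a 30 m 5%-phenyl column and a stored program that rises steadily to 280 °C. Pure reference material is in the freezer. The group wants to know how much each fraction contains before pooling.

Whatever the detector, sulforaphane spends minutes in that column, where heat can turn it into 3-butenyl isothiocyanate (3-BITC). A cooler injector would leave that exposure unchanged. I will therefore stop the oven at 150 °C until the peak is completely out, and bake afterward. Injection at 225 °C, split 20:1, should be brief enough.

Product formed along the column will smear into a hump ahead of sulforaphane, which I could easily mistake for drift. Only product formed in the injector lands at the early 3-BITC position. I must inspect the reference material's whole baseline and lower the hold temperature if it bulges. Without spectra, I will need GC-MS to confirm a hump's identity.

Once it is flat, I want 3-BITC below 1% of the two peaks' summed area. Then I can calibrate against 2,6-dimethylphenyl isothiocyanate as internal standard.

The size of column losses is poorly established. Before adopting anything quicker, I will check that it matches the 150 °C run in baseline and relative response.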